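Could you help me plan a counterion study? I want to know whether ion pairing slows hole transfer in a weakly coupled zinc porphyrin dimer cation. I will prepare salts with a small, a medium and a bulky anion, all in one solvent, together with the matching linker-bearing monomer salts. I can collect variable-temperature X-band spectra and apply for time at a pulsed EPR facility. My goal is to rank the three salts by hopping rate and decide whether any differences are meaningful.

Apply for the pulsed time, because the main job is to get the protons into your exchange model. For these cations, simulations with nitrogen alone can fit poorly, even for a monomer, and adding the largest proton couplings improves the agreement. Don't be reassured if halved nitrogen couplings and monomer widths match your room-temperature spectrum. They can do so while hopping still affects the line shape.

1. Compare monomer and dimer near-infrared bands for each salt to check that the charge is localized.
2. Record ¹H ENDOR of the frozen dimer and monomer solutions. Q-band Mims at 80 K is suitable. Check whether the spectra change with the anion before sharing couplings between salts.
3. Simulate the ENDOR, since individual couplings won't separate. DFT assigns too much spin to the linker, so retain only its pattern within each fragment. Calculate tensors with a distributed point-dipole model and fit the fraction of spin on the porphyrin.
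4. Build a two-site exchange model with four nitrogens and the five largest isotropic proton couplings per site. In each state, the ring holding the charge has the full couplings and the other has none.
5. Collect cw spectra between about 225 and 298 K. Fits are poor near 200 K, where anisotropic broadening appears. Run a delocalized dimer of similar size under the same conditions and reject temperatures where it broadens.
6. Set the residual width for each salt and temperature. One option is to fit the matching monomer with the same model at 10⁻¹⁰ MHz.
7. Freeze that width and fit only the dimer's rate. Take as bounds the rates that increase the root-mean-square deviation by 5%.

Those bounds leave out errors in the couplings, and a closer fit is no guarantee of a more accurate rate. Repeat the fits across the couplings your ENDOR allows, and rank only those salts whose differences survive both the bounds and that variation.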